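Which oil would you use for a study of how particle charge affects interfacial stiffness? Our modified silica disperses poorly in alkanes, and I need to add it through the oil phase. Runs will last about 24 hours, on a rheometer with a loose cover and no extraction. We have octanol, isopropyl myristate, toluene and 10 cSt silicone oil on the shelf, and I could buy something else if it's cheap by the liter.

I'd use isopropyl myristate. It barely evaporates in 24 hours, dissolves very little water, has a low viscosity, and usually disperses modified silica better than alkanes do.

1. Pass it through activated basic alumina to remove fatty acids, whose ionization could masquerade as a particle charge effect. Check that its tension against water drifts by less than about 1 mN/m in an hour.
2. Equilibrate it overnight with your aqueous phase, then sonicate in the silica at about 0.1 wt% and confirm that it stays dispersed for 24 hours.
3. Stay between roughly pH 3 and 9 to limit hydrolysis, hold ionic strength constant, and run full-length blanks at both pH extremes.
4. Use glass, steel or PTFE, since it attacks some plastics and rubbers.

If the silica won't disperse, buy medium-chain triglyceride oil and treat it the same way. It's cheap, nonvolatile and somewhat more polar, although about five times as viscous, which slows adsorption and adds drag. The silicone oil is worth a vial test if your silica is methylated, but it may disperse no better than in alkanes and is hard to clean off.

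Toluene is out because of evaporation and exposure without extraction. Octanol may give the best-looking dispersion, but it takes up several percent water and its low interfacial tension holds particles weakly. That water can make charged silica aggregate and settle, so even particles the interface repels may give a rising modulus, and presaturating may worsen it. If you must use octanol, compare settling in dry and wet oil for each particle type, and check adsorption by pendant drop.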